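Near the midline of a Pitx3-eGFP mouse's midbrain lie green neurons with little or no dopamine machinery. A sorter collects them along with the dopamine neurons that the reporter supposedly identifies, and their transcripts enter the pooled profile. Selection delivers whatever meets its criterion, regardless of the name on the tube.

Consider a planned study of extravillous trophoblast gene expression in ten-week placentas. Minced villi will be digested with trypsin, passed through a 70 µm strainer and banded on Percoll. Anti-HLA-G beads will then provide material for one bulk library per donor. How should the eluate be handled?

This plan also equates one label with one population, so any companion will be absorbed into the average. HLA-G replaces the green reporter, and pieces of syncytiotrophoblast replace the midline neurons, exaggerating hormone expression. Whereas the neurons call for a second marker, these contaminants can be recognised by size.

Straining, Percoll and HLA-G selection leave multinucleated syncytial fragments in the preparation, probably because the fragments are weakly positive, with trapping another possibility. Inspect an aliquot with Hoechst, then remove the large bodies by micropipette, keeping the small mononucleated cells. If there are too many, trial a mesh near 20 µm and check for cell loss. Fragments can be as small as 25 µm, so a 40 µm mesh is too coarse. Recount before lysing.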